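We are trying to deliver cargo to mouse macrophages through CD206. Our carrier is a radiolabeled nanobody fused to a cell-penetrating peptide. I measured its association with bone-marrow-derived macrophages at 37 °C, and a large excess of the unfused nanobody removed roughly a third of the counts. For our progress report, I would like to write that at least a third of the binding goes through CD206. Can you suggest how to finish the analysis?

For now, write "a third was blockable." Unfused nanobody can also displace peptide-bearing carrier from sites unrelated to its receptor, so the true CD206 share could be smaller.

Prepare wild-type and CD206-deficient macrophages identically, and assay each with and without competitor. Work out what competition removes from each genotype, as percent of input per equal cell number. Deduct the deficient cells' loss from the wild-type loss, then divide by total wild-type binding.

Present that share as an estimate, since the calculation lacks validation. Should the deficient cells lose nothing, keep your usual subtraction.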